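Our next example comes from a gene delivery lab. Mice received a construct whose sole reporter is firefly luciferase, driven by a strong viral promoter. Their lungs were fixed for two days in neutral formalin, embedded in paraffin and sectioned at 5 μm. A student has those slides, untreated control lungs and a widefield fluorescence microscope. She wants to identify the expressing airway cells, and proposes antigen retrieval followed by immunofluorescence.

When would we ask her to hold off? We would if her cells were packed with TagGFP2 or mScarlet. Enough of their fluorescence can outlast embedding that it pays to dewax, rehydrate, mount with DAPI and look, before hot retrieval has a chance to destroy it. That succeeds in some labs and fails in others, so you would verify it against an immunostained adjacent section from a known positive sample.

But look at her reporter. Luciferase makes light through a chemical reaction requiring luciferin, ATP and oxygen. It isn't a fluorescent protein, so however strong the promoter, there is no reporter fluorescence for her filters to pick up or for heating to spoil.

Her proposal is right. She should remove the wax, rehydrate and perform the retrieval recommended for a luciferase antibody validated on paraffin sections. Then she blocks, applies the primary and a fluorescent secondary, and mounts with DAPI. She stains the untreated lung alongside, images both at equal settings, and scores the airway cells that clearly rise above that background.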